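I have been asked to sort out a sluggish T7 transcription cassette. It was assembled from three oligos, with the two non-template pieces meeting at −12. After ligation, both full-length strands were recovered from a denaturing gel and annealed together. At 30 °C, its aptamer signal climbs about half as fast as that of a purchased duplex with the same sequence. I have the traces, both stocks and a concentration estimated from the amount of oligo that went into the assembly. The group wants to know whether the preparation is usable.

First I will measure how much duplex is really in the stock. Gel recovery loses material, so a concentration based on input could easily be too high.

A junction at −12 would matter if it were still open. An unsealed non-template strand there can roughly double response times at 30 °C, and the remedy would be to move the nick to the template strand. But these pieces were ligated, and the product was selected at full length under denaturing conditions. Both strands are continuous. There is no nick to move, and ordering a different split would give me the same final molecule.

This is ordinary troubleshooting, then. I will quantify both stocks with the same double-strand-selective dye and check annealing on a native gel. Next I will run them at equal duplex concentrations from one polymerase master mix and compare early slopes. If ours still trails, I will clean it up to remove any urea or salt and repeat. If the slopes agree, I will correct the label and release the preparation.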